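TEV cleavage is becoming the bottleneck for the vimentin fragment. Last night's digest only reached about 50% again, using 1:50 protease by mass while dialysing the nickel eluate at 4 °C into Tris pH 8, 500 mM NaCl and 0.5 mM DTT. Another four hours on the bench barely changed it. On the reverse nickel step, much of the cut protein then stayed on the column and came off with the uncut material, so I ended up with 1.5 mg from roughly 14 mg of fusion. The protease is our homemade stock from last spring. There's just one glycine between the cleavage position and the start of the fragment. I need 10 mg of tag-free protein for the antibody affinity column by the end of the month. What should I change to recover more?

Your cleavage site is probably crowded by the coiled coil, and cut chains then stay on nickel by pairing with uncut partners.

1. Start recloning now with five or six flexible residues after the site.
2. Meanwhile, compare old and fresh TEV overnight at 1:50 and 1:10, at 20 °C in 150 mM NaCl and fresh 1 mM DTT. If everything stalls, blame access. Otherwise, scale up the winner.
3. Redigest your retained material, then run reverse nickel in 6 M urea with 20 mM imidazole to separate partners and reduce sticking. Vimentin generally refolds well, and dialysis into coupling buffer removes both urea and Tris.

Even at 50% cleavage, the urea route should give about 10 mg from 30 to 40 mg of fusion. Alternatively, couple uncut fusion and deplete anti-tag antibodies separately.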